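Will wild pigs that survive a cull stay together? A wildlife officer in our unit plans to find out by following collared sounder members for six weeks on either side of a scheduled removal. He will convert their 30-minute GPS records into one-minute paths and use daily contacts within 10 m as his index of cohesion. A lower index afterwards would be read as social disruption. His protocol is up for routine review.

Interpolated tracks can show less contact between group-mates than the fixes they were built from. This is established for some wild pigs on half-hourly collars, though not for every population, and it occurs even while the number of contacting pairs grows. Since the officer would interpret reduced contact as disruption, he needs to know whether processing lowers his index, and whether it does so equally in both periods.

The protocol should add a raw rate for each surviving pair, before and after removal. Beside it should go the interpolated rate, counting each half-hour once if any minute qualifies. Within each period, he should tabulate which links emerge, vanish, strengthen and weaken.

A few closely associated pairs with reduced rates should then be recalculated, with no difference between methods in source fixes, timestamps, contact distance, timing tolerance or days counted. Should that recover nearly all their raw contacts, he can proceed with uniformly scored interpolated rates. I recommend approval on the condition that, wherever losses remain, he reports the change in cohesion from both raw and interpolated data.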